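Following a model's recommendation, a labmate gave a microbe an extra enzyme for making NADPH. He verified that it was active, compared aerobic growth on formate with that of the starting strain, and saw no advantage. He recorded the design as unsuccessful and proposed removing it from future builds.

Removal is premature, because such enzymes can generate enough oxidative stress to erase their own contribution, especially while formate impairs respiration.

He should run four conditions: each strain with a radical scavenger, and each with vehicle, using at least three clones apiece. The design deserves keeping if scavenging boosts its final biomass proportionally more than the starting strain's and leaves it ahead of that treated control. A shared boost does not count.

This effect is thinly documented and experience varies between groups, so he should also measure whether reactive oxygen species rise with the enzyme and drop with treatment.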